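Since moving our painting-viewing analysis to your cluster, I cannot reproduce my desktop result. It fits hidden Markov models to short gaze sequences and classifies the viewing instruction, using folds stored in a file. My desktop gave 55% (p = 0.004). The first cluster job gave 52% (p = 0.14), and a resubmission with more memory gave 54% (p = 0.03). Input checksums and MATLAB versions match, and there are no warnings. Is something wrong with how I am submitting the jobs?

Your submission is probably fine. The likeliest cause is random HMM initialisation: stored folds fix the splits, but short sequences can still give different fits on each run. This close to chance, that can decide significance, and permuting labels on one set of fits cannot reveal it. Extra memory should not itself change the answer.

1. Run twice without a parallel pool, using rng(1,'twister') and launching with -singleCompThread. Do the same on the desktop and compare fitted parameters. Agreement points to random streams or threading.

2. If you use parfor, set the generator and seed inside each iteration from the sequence ID and a run seed. Seeding the client does not control the workers. Also search the toolbox for rng('shuffle').

3. If each machine repeats itself but they disagree, use which -all to check for different toolbox copies, and compare file loading order. Failing that, processor rounding may be tipping unstable fits.

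4. Try stabilising the models with 20 to 50 starts each, keeping the best likelihood and ordering states consistently. If they still vary across seeds, use fewer states or share states across sequences.

A fixed seed only makes one arbitrary result repeatable, so I would not report any of these three alone. Submit about 20 seeds, chosen beforehand, as a job array, save the features, and report mean accuracy and its spread alongside every seed's accuracy and p value. Test that mean using the same label permutations across all seeds, checking that shuffled accuracy averages near chance, since much higher suggests leakage. If significance still varies across seeds, describe the result as fragile.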